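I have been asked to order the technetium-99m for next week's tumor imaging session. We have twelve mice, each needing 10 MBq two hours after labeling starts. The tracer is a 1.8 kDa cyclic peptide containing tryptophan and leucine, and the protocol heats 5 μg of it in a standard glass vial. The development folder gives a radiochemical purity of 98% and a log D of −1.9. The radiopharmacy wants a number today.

Usable activity equals starting activity × recovery × purity × decay factor. Purity and decay alone suggest 120/(0.98 × 0.79), or 155 MBq, but nobody has measured how much leaves the vial. Chromatography sees only liquid, and hydrophobic residues can stick to glass despite that log D. At 5 μg, I should budget on recovering under a fifth, which pushes the order beyond 775 MBq. That allowance rests on thin evidence, so my order is provisional.

I will label 5, 15 and 30 μg in silanized vials, alongside an untreated one, with our usual volume and heating. I will assay each withdrawal and emptied vial, then divide decay-corrected withdrawn activity by starting activity. Silanization may still leave losses.

My candidate is 15 μg, or 8.3 nmol, with 900 MBq, giving about 110 GBq/μmol. Extra peptide need not hurt the images, since tumor uptake can peak at intermediate molar activity. I will check that by biodistribution, record the mass per mouse, and finalize the order after a full-scale run.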